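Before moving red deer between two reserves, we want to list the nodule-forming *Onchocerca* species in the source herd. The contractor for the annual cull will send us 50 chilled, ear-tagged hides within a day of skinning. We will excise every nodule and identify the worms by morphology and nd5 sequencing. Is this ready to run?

**Best answer:** Confusing similar worms is the usual concern, but sequencing alongside morphology covers that.

My hesitation is that your material passes through a separation before you see it. Whenever some targets stick to the side that nobody keeps, they drop out of the results unnoticed. Plankton researchers lose bacteria-sized cells in prefilters meant for far larger particles, probably because the cells lodge among the fibres.

Your separation is skinning, and it could make an infected herd look free of one species. *O. jakutensis* nodules come away with the hide, whereas *O. flexuosa* nodules tend to remain in the fascia of the back muscles. Hides cannot show that *O. flexuosa* is rare or absent.

So change the collection first. Attend skinning, match each hide to its untrimmed carcass, and search both the inner hide and the carcass fascia from shoulder blades to sacrum, plus the thighs. Identify worms from both surfaces before drawing up your list.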